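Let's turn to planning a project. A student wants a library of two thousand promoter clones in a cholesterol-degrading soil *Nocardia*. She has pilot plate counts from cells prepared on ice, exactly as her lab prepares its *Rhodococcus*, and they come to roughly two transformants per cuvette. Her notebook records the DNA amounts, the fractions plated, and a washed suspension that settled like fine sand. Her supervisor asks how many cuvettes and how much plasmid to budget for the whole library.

Simple division says a thousand cuvettes, but that treats her yield as a fixed property of the organism. Cells that settle like sand are in clumps, and ice-cold washing can promote clumping in these bacteria, however well it serves their relatives. Buried cells are probably screened from the plasmid and pulsed unevenly. She may be budgeting around an avoidable loss.

Before ordering, she should divide one culture, harvested without icing. One half gets her cold washes. The other gets three water washes and one 10% glycerol wash at room temperature. She brings both to the same density, checks them under the microscope, and gives them equal time on ice before identical pulses. Efficiency is the colony count divided by the product of micrograms of DNA and fraction plated.

She should repeat this with independent cultures, because the evidence covers just one strain and promises no particular gain. Then she divides two thousand by the better preparation's verified transformants per cuvette, and multiplies by DNA per pulse for the plasmid budget. Yields may still be modest enough to require a smaller library.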